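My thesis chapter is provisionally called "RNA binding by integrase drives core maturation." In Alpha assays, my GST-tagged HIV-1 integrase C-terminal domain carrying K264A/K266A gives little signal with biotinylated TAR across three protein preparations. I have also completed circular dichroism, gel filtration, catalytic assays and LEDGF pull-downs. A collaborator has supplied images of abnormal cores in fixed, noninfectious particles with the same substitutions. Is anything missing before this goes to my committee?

You still need to measure INI1/SMARCB1 binding. Those two lysines serve this host protein as well as RNA, and none of your controls reports on that interaction.

1. Purify INI1 183–304 as a His-SUMO fusion.
2. Run INI1 and TAR Alpha assays side by side at roughly 100 mM NaCl, using concentrations below wild-type saturation.
3. Include W235F as a control that binds both and W235E as one that binds neither.
4. Express each result as (mutant − background)/(wild type − background).
5. Accept the mutant as RNA-selective only if TAR binding falls while INI1 binding matches wild type and W235F within replicate variation.

The two values will probably drop to a similar degree. For K264A/K266A, the evidence of INI1 loss comes only from the isolated domain, so check it yourself by co-immunoprecipitation with full-length integrase.

If both interactions are impaired, retitle the chapter to say that their shared surface matters for maturation. The images cannot tell you which partner is responsible. Switching to R269A/K273A will not help, because it also loses both.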